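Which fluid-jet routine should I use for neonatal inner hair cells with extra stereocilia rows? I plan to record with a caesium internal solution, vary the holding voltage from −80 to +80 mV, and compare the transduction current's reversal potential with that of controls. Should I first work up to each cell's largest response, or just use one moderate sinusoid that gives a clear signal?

Best answer: You are driving an irregular, fragile structure, so some of it may stay silent at any force it tolerates. That causes bias when the answer depends on recruiting everything. Maximum currents from extra-row bundles can read low because gentle jets probably understimulate some rows, while hard ones split the bundle.

A reversal potential has no such requirement. Opening fewer of the same channels scales the current down without moving the voltage at which it crosses zero.

Use the moderate sinusoid. Keep its amplitude constant across voltages, measure the stimulus-dependent current at each, and interpolate the zero crossing, correcting for the junction potential as usual.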